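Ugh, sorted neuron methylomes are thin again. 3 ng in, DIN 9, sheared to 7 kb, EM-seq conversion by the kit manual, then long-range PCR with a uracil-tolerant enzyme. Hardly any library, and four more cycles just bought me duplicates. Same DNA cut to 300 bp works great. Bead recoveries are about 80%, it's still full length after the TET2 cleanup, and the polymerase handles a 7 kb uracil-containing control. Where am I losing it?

Most likely at the denaturation before APOBEC. Heat, especially with NaOH but probably also in the kit's 20% formamide at 85 °C, can break enough strands to ruin 7 kb templates while sparing 300 bp ones. More formamide lets them melt with less heat. Elute the TET2 cleanup in 6.6 µl, add 13.4 µl of fresh formamide (about 67%), heat at 80 °C for 10 minutes, then ice. Go straight into the standard 100 µl deamination, where APOBEC tolerates the extra formamide.

Next is nicking during oxidation, since nicked duplex DNA still looks full length. Use freshly diluted iron, and stop and clean up promptly. Third is poor elution of long single strands after deamination, if your 80% was measured only on duplex DNA. Keep those beads from overdrying and elute for 10 minutes at 37 °C.

To tell them apart, run spare DNA and take aliquots before oxidation, before and after denaturation, and after the final cleanup. Clean up the early ones, then compare long adapter-primed PCR with a short amplicon whose primers tolerate conversion. The step where only the long product drops is damaging strands, while both dropping suggests physical loss. Confirm that the gentler condition gives more library at equal cycles and still converts lambda to about 99.5%.

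If yield stays poor, shear to 3 to 4 kb or pool sorts to reach 10 ng or more. Extra cycles can't restore lost molecules.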